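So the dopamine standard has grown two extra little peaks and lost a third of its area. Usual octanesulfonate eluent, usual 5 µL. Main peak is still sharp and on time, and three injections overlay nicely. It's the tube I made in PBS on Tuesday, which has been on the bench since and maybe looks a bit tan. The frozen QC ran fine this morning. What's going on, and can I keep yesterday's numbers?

Your dopamine has almost certainly oxidized. It does so readily in PBS at room temperature, giving extra peaks and a tan color, and the good QC clears the instrument.

1. Hold yesterday's numbers if that tube was the calibrator, because a weakened standard makes results read high. Don't correct by a third, since yesterday's loss may differ. Results from a separate, sound calibration with passing QCs can stand.
2. Make fresh standard in 0.1 M perchloric acid, keep it cold and dark, and freeze single-use aliquots. Restored area without the extra peaks confirms the cause.
3. Rerun affected samples from preserved aliquots. If none remain, recalculate against fresh standard only if QC raw areas show unchanged response across both days, and document it. Samples left in PBS may have degraded too.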